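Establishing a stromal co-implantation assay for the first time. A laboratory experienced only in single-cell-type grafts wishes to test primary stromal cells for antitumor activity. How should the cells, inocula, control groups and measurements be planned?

Keep the tumor dose constant and test it against a range of counted stromal doses. The ratio is the main new variable in a mixed graft, and because stroma can inhibit at one ratio and promote at another, a single mixture can mislead.

- Define the stromal cells before starting. Fresh isolates best reflect the tissue but are scarce, whereas passage 2 to 4 cultures give ample numbers with altered properties. Aim for viability above 85% and confirm identity with positive markers, since CD45-negative marrow can be largely erythroid. Tumor cells should be mycoplasma-free and in log phase.
- Choose the lowest tumor dose that takes reliably, often 100,000 to a million cells. Start with stromal to tumor ratios of 1:100, 1:10 and 1:1, adding a higher one if supply allows. For fresh marrow stroma, make 1:10 the main comparison, because suppression can fade at 1:1 and above. This varies between labs, so check the range for your own cells and tumor before concluding that they are inactive. Dose by viable count, because dividing each preparation among the animals lets yield change the experiment.
- Mix the cells just before injecting 100 µL subcutaneously at one site per animal. PBS suits lines that take readily, while 50% basement membrane matrix helps poor takers but may mask small effects. Prepare 30% extra, keep it on ice and resuspend before loading.
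- Include tumor alone in every session, plus a few animals given stroma alone. Once a ratio works, add an equal number of a comparison cell type to test specificity. Use syngeneic hosts if immunity matters and immunodeficient hosts for human cells.
- Randomize about eight animals per group across at least three independent preparations, and use that variance to size the confirmatory study.
- Record take rate, latency and blinded caliper volumes (length × width²/2) two or three times weekly to predefined humane endpoints. Analyze log volumes with a mixed model accounting for animal and preparation.

Stromal cells add bulk and often disappear within weeks, so luciferase-labeled tumor cells and a few grafts harvested in the first week are valuable for separating true tumor burden from stromal persistence.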